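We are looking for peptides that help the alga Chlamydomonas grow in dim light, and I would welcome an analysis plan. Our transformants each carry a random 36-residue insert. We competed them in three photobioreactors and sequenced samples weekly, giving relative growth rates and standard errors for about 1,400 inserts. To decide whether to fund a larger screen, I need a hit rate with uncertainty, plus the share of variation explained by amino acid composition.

Most people would discard low-count inserts, require agreement among reactors, and divide the winners by the total. That treats every insert as a fresh random draw. However, cloning artifacts and later mutations can produce sets of almost identical inserts that survive both filters. One set may hold something like a fifth of the data, so your budget could hinge on one founder's luck. Your library may have far more or less redundancy, which you can check directly.

Begin with a matrix of edit distances between the peptides, flanks included. Join any two that fall within a cutoff, letting chains of matches form a family. Vary the cutoff and use one at which the families stay the same. See how many apparent winners belong to the biggest families.

Next, score each family by its most precisely measured insert. With k significant risers among n families, report k/n and a binomial interval based on n. This applies only to families abundant enough to detect.

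For R², give each insert a weight w = 1/SE², reduce each family's growth rates and predictors to Σwx/Σw, and regress with weights Σw. Check that single representatives support the same conclusion.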